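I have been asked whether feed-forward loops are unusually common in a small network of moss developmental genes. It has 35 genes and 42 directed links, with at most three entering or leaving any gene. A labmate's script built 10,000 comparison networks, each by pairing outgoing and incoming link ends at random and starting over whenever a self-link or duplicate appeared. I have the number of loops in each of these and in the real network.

Comparison networks usually come from swapping edges in the previous network. They can then be so alike that significance changes greatly on a rerun, and separate runs must be compared. Ours were each built from scratch, with invalid attempts discarded whole, so they are independent and one batch will do. The script also records plain counts, which is what I was asked about, rather than shares of all subgraphs. I will find the number b with at least as many loops as the moss network and report p = (b + 1)/10,001.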